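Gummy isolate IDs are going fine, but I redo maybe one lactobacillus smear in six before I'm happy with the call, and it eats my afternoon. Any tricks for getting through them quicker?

Assuming these are MALDI smears, spot each isolate in duplicate and add formic acid from the start. Lactobacilli have tough cell walls, so one repeat in six isn't unusual, and a second spot takes far less time than a second run.

Spread a barely visible film, add 1 µL of 70% formic acid, let it dry fully, then add 1 µL of matrix. Too much material is a common fault, so smear the second spot with the same toothpick without reloading. That gives you a heavier and a lighter version. Work a row at a time, and use the youngest colonies you can pick, usually at 24 to 48 hours, avoiding the agar.

Set your acceptance rule beforehand so you aren't repeating adequate results. On a Bruker, that is typically 2.0 or above with no close competing species, subject to your SOP. Save any failures for one batch of ethanol and formic acid extractions at the end.

If good spectra keep splitting between close relatives, such as L. casei and L. paracasei, resmearing rarely helps. Report the group, or use PCR when the species matters. If you keep getting L. zeae at 1.7 to 2.0, try an L. rhamnosus-specific PCR first, since the stock Biotyper library (3.1.66, at least) can mistake that species for the similar L. zeae.

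If you meant Gram smears, use thin films of young growth, fix with methanol and stain several per slide alongside a control, since old lactobacilli often stain unevenly.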